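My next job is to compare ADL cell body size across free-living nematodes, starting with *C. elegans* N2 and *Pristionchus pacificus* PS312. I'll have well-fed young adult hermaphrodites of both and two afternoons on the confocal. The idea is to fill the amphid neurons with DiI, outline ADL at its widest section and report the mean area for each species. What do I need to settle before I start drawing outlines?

Ordinarily I'd outline the middle cell of the dorsal trio, but in *P. pacificus* that would probably give me the size of ASK. Its trio resembles the ASK, ADL and ASI of *C. elegans*, yet the axon that bypasses the commissure and branches dorsally and ventrally comes from the posterior cell, AM2. That makes AM2 well supported as ADL, even with one cilium instead of two. The anterior cell's two cilia sit on a bulbous base, which suggests ADF. Careful outlining won't help if I pick the wrong neuron, so identification comes first.

1. I'll wash the worms once in M9 and split the PS312 animals into two batches, one for DiI and one for DiO.
2. Each batch gets two hours at about 23°C in 300 µl M9, with its dye diluted 1:150 (6.7 µM). N2 gets DiI in the same way.
3. I'll wash twice in 800 µl M9, then leave the worms on OP50-seeded NGM for about 30 minutes.
4. I'll image both PS312 batches. DiI should fill five amphid pairs, whereas DiO should fill only AM2 and AM8 (ASJ), leaving one dorsal cell per side.
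5. If that lone cell lies where the DiI trio's posterior cell does, I'll call it AM2 and count forward to AM4 and AM9. Their names, ASK and ADF respectively, stay in pencil.
6. If the positions disagree, I'll verify the stain on *C. elegans* and trace axons before naming anything.
7. I'll draw outlines in the DiI images and save the AM number with each PS312 measurement, so the record survives any renaming.

Any species we add later will need its own axon tracing, since I can't assume either order there. For this first comparison, once the dyes agree, I'll measure the middle dorsal cell in N2 against the posterior one in PS312.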